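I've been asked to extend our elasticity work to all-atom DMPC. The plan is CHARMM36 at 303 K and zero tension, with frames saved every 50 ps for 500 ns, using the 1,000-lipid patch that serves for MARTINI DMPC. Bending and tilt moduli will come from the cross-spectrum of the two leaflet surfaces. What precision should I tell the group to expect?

Any forecast would rest on a usable range established with another model. Such ranges reflect the original's own length scales, and promise too much when the replacement's range is narrower. RNA editors are a reminder: some remove a methyl mark far from their guide, while one built from a trimmed enzyme needs the guide over the mark, possibly because it grips RNA weakly.

My range ends near qd, the wavevector where the leaflets stop moving together. For DPPC, it falls from about 1.1 nm⁻¹ in MARTINI to 0.82 in CHARMM36, nearly doubling the lipids required. I can only suspect the same of DMPC, but if so, I'd be promising precision from a fit with too few points.

A MARTINI-sized patch may be too small, so I won't quote 5%. I'll start near 1,800 lipids, sample well past 500 ns, and fit qd with both moduli. Then I'll count distinct wavevector magnitudes below 0.9qd, enlarging the patch unless there are at least four.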